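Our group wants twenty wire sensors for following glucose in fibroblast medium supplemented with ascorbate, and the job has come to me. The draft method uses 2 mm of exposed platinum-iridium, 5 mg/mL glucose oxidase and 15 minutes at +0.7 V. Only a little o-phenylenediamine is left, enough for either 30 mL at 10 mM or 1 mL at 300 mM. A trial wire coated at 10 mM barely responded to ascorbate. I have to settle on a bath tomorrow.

That trial wire tells me that the polymer closed up. I still know nothing about the enzyme inside it. At 10 mM I could get around fiftyfold less glucose signal with equally good blocking, making the relative interference that much worse. Having enzyme in generous excess would not protect me.

I would rather find a small cell and use 300 mM, with 1 mg/mL enzyme, which should be enough. I will reserve a little monomer for four wires at 10 mM and compare them with four concentrated ones, keeping the enzyme equal. Results elsewhere are inconsistent, so I want this check before coating the rest.

Each wire gets glucose additions until the response levels off, followed by a fit to J = Jmax/(1 + KM/[glucose]). If Jmax is small and the glucose slope is far below 2% of an otherwise healthy peroxide slope, I will suspect poor loading. Last, I will divide the ascorbate current by the glucose current at the medium's concentrations and use the bath with the smaller value.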